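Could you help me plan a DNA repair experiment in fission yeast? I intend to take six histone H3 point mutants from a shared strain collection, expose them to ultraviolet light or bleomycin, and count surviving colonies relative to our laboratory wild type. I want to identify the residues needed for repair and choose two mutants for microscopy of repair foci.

A survival curve comes from a whole strain, including its histone dosage and everything else in its genome. In budding yeast, some H3/H4 library mutants lose sensitivities or grow more poorly when their alleles are carried on plasmids in a new host, and the more accurate version has not been identified. That doesn't establish a fault in your fission yeast collection, but it is a reason to check. Repeating assays on one stock cannot separate the substitution from its background.

1. Introduce each allele at its chromosomal locus in a verified haploid, and build an identically marked wild type alongside it. Fission yeast has three H3-H4 gene pairs, so keep the other two in the same state throughout.
2. Confirm the insertion by flanking PCR and sequencing, and keep several independent isolates.
3. Measure treated survival relative to each isolate's untreated plating, and compare it with the matched control.
4. Backcross, keeping the other histone loci matched, and test whether sensitivity stays with the mutation.

Choose your two microscopy candidates from the alleles whose sensitivity both recurs and cosegregates.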